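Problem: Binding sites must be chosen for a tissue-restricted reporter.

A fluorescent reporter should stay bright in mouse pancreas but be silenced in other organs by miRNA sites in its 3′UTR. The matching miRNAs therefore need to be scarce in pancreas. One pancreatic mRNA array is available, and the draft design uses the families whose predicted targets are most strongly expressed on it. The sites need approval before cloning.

Diagnosis: The draft gives no special protection against silencing in pancreas. Within a single profile, families with elevated targets have about the same miRNA abundance as families whose targets show no shift. Elevated sets tend to carry longer, GC-poorer 3′UTRs, so gene properties may be responsible. Recognizing a few miRNAs from other organs among them does not make the group scarcer overall.

Remedy: Use the array to exclude risky families, then choose among the rest by measurement.

1. Restrict the data to genes called present, or above the median signal if there are no calls.
2. Attach conserved TargetScan predictions by seed family. Analyze families with over 50 expressed targets, against a background of all expressed predicted targets.
3. On log expression, run one-sided Wilcoxon rank sum and Welch tests for lowered targets.
4. Rank families by the count of targets below the background median divided by the count above it.
5. Give one vote for each test with p < 0.1, and one to a similar number of top-ranked ratios. Drop families with at least two votes from the design.
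6. Check those calls against random target sets and a second pancreatic profile. Inspect 3′UTR length and GC content in the lowered, unshifted and elevated groups.
7. Treat unshifted and elevated families as equally eligible, and favor those known to be abundant in the organs to be silenced.
8. Measure the finalists in pancreas by RT-PCR, including their seed relatives, which the array analysis cannot tell apart.

Verification: Do not skip the last step. The screen is only modestly accurate, some abundant miRNAs leave no mRNA signature, and purely translational repression is invisible to it. After cloning, compare pancreatic fluorescence with that of a reporter carrying mutated sites. If the intact reporter is dimmer, inhibit the suspected miRNA and check that its signal selectively recovers.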